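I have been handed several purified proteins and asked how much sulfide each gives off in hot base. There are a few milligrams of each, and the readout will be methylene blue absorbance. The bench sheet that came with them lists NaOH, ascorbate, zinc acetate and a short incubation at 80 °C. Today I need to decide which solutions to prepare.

Does anything here need reducing? No, base liberates the sulfide by itself. Following the sheet would cost me much of my signal, because ascorbate suppresses the yield under these conditions, for reasons still unsettled. I will leave it out.

For each 0.5 mg of protein in 50 µL, I need 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Everything goes in first, and then the capped tubes get a full 45 minutes at 95 °C.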